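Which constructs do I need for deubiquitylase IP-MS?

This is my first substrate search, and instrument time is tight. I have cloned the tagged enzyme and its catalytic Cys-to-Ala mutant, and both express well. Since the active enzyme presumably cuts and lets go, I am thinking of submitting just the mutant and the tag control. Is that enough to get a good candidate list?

Submit the wild type too, and treat it as your main bait unless your mutant is already known to trap. Active enzymes can retain substrates through a pulldown, while the alanine mutant can lose those same proteins. The likely reason is that it holds on to free ubiquitin, leaving the active site occupied. With your design, you would never learn what had gone missing.

Before booking the instrument, blot a small pulldown for ubiquitin without running the 8–17 kDa region off the gel. Prominent mono- or di-ubiquitin unique to the mutant suggests blockage, whereas a high smear fits trapping.

For the full experiment, call hits for wild type versus tag and, independently, for mutant versus tag. Twofold at 5% FDR is a reasonable start, and passing either test is enough. Use bait-normalised log2(mutant/wild type) only to describe the hits. Proteins found consistently with wild type alone stay in, and go first if the mutant looks blocked.

The evidence for this loss is qualitative and comes from one enzyme. Other deubiquitylase mutants trap well, which is why both baits deserve a run.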